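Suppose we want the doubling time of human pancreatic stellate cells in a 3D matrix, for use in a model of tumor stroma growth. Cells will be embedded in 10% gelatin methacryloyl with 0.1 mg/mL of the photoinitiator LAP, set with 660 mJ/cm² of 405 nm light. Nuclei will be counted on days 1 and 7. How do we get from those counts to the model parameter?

The usual formula is T = 6 ln(2)/ln(R) days, where R is the day 7 count divided by the day 1 count. It assumes that all counted cells can divide.

If only a fraction f can, and the other nuclei remain countable, then R = (1 − f) + f × 2^(6/T). As f approaches zero, R approaches one regardless of T.

That matters here because LAP with this light dose stops proliferation and kills human pancreatic stellate cells, even without gel. The model would mistake curing injury for slow growth. Since one ratio cannot determine both f and T, reduce the injury first.

Incubate the cells for two hours at 37 °C in medium with 5 mM N-acetylcysteine, an antioxidant, from a pH 7 stock. Wash three times with phosphate-buffered saline, detach, embed and cure promptly.

Survival improves, but some cells still die, so count with a live/dead stain on both days. Calculate R from live cells, and enter T as the net doubling time of pretreated cells during their first week.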